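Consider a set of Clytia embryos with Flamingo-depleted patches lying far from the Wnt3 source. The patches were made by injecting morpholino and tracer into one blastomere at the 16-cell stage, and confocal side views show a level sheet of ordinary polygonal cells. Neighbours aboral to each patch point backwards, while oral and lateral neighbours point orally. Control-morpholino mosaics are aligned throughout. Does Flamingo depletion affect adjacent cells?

The direct reading is appropriate. A patch can mislead when it is a graft that has integrated incompletely, forming a raised rosette with a ring of elongated cells. Such tissue can act as an aboral pole without any knockdown. These patches, however, arose without surgery and lie level with their surroundings, so that cause is absent.

Proceed by measuring directions from apical centroid to basal body and comparing regional circular means with controls, taking embryos as replicates. Consistent aboral reversal with normal oral and lateral neighbours supports an effect of Flamingo depletion on adjacent cells.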